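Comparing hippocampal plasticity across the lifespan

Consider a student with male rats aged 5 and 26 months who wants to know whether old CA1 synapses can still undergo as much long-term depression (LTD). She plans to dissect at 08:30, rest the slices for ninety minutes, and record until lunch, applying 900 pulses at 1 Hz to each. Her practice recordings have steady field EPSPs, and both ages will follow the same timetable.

Although this timetable seems fair, it samples a preparation that is still changing. During the first three hours after dissection, the train may produce almost no LTD. Adult slices then become responsive sooner than aged ones, opening a gap that can largely close by about six hours. A morning experiment thus confuses slow emergence with low capacity.

The student should move her trains to 13:30–15:30, or 5–7 hours after dissection, distributing the times equally between ages. Until then, the slices stay in carbogenated solution at 28–30°C, with a calcium/magnesium ratio above 1.5. She records submerged at 25–28°C, allowing at least ten minutes each for settling and baseline. Percentage LTD is 100 × (1 − S/B), where B is the baseline slope and S is the slope 30–40 minutes after the train.

Because the window derives from a single laboratory, she should first chart LTD against hours since dissection and make sure that both curves are flat there. Blockade by 80 µM D-APV confirms NMDA receptor dependence. Late recordings could conceal a deficit that matters in life, so broader conclusions require separate results for 3–5 hours too.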